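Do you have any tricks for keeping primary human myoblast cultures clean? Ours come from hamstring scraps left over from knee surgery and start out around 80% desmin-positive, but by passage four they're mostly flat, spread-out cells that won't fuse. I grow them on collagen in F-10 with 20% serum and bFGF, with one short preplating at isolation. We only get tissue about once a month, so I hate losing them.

The most useful trick is a CD56 sort, because this sounds like fibroblast overgrowth. A single preplate leaves plenty behind, and your starting 20% can take over within a few passages.

Use CD56 magnetic beads at the first passage, once you have roughly a million cells. Filter out clumps and run the positive fraction over a second column, which should give over 90% desmin-positive cells. Check every passage or two and sort again if purity falls below about 85%. Flow sorting for CD56 and CD82 is a good fallback.

A few habits help keep them clean:

- Trim away all white tendon and fascia before digestion, since hamstring graft scraps carry a lot of it.
- Split at 50 to 70% confluence, because crowded myoblasts differentiate and leave the fibroblasts to expand.
- If you can't sort, preplate for 15 to 20 minutes on uncoated plastic at each split and keep the floating cells, accepting some myoblast loss.
- Keep your medium, but add bFGF fresh at about 5 ng/mL and feed every two days, since it decays quickly at 37°C.

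The other possibility is myoblast senescence, which also produces flat cells that won't fuse, although passage four is early for that. Stain a failing culture for desmin, TE-7 and Ki67. Desmin-negative, TE-7-positive cells mean fibroblasts, while large desmin-positive cells with little Ki67 suggest exhausted myoblasts. For the latter, avoid very sparse seeding, test another serum lot, and try a commercial skeletal muscle growth medium containing dexamethasone.

You may not have to wait for new tissue. Sort your earliest surviving flask or frozen vial, since even a small CD56-positive fraction can be worth expanding. From each new donor, freeze several vials at passage two or three and test one well for fusion in 2% horse serum for four to six days. That way, one good prep can supply months of experiments.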